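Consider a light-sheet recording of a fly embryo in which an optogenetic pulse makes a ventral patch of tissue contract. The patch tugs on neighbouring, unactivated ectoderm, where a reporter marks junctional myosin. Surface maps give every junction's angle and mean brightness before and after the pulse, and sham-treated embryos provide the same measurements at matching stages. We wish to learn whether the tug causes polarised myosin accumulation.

Let θ be a junction's angle from the anteroposterior axis. Junction direction repeats every 180°, so the simplest profile for a cell with baseline m, polarity strength A and enrichment tilted δ from the dorsoventral axis is

I(θ) = m − A·cos2(θ − δ).

Expanding gives I(θ) = m + a·cos2θ + b·sin2θ, with a = −A·cos2δ and b = −A·sin2δ.

The obvious readout, dorsoventral minus anteroposterior brightness, is therefore 2A·cos2δ. Turning the enriched junctions from 30° to 0° doubles it without adding any myosin.

Squaring and adding eliminates the angle:

A = √(a² + b²).

The angle is recovered independently as δ = ½·atan2(−b, −a).

Hence, fit a and b for every cell and frame, and compute A immediately. Averaging the coefficients first would sum vectors, whose resultant grows as they align. Compare A and dA/dt between pulsed and sham embryos to test recruitment, and |δ| to test rotation.

The algebra cannot say whether tugging also recruits myosin, and experimental reports differ. Check your own amplitude difference against its confidence interval and a noise floor from within-cell shuffling.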